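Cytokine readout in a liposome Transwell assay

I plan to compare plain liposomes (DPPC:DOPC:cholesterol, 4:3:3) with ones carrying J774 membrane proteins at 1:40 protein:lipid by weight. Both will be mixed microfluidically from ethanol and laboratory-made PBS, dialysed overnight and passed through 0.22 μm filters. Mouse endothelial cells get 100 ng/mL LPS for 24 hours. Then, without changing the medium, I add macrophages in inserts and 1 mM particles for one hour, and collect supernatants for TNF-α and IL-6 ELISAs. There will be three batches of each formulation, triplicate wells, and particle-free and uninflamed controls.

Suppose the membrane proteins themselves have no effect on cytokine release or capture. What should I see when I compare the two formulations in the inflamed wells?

My first thought is that the two formulations might pick up different amounts of endotoxin, since laboratory-made PBS, overnight dialysis and a membrane protein extract all offer ways in, and a 0.22 μm filter won't remove it. But I have to set that against what is already in these wells. The medium hasn't been changed, so the macrophages meet a nominal 100 ng/mL LPS, roughly 1,000 EU/mL, which is at or near the top of their dose response. A stray nanogram or so per mL would add about 1%. To matter, one formulation would have to deliver tens of ng/mL more than the other, and even that would have a blunted effect. Such gross contamination is unlikely with shared buffer and lipids. The uninflamed wells are where a trace could show.

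I also wonder whether the lipid could soak up LPS or cytokines. It might take up a little, but both formulations supply the same lipids at 1 mM, so any effect should be shared. The single hour further limits divergence: much of the IL-6 will have accumulated from the endothelium over the previous day, while macrophage TNF-α secretion will only be getting started.

So I expect essentially the same TNF-α and IL-6 concentrations with both formulations in the inflamed wells, within batch and assay scatter. Both should sit close to the inflamed particle-free control, with IL-6 clearly above the uninflamed level and TNF-α probably more modestly raised.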